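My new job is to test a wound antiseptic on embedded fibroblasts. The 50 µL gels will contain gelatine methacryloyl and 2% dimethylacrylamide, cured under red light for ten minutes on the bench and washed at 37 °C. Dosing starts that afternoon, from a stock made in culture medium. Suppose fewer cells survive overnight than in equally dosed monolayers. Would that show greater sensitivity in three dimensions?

Solvent toxicity can be dismissed, as the stock is made in medium. However, only one arm passes through a chemical reaction, and that reaction stops well short of completion. Toxic starting material left in a product goes on injuring cells, and delayed deaths get credited to whatever treatment comes next. Here most of the dimethylacrylamide may outlast the cure, killing cells during my dosing window and making the antiseptic look harsher than it is.

This monomer does much less damage when cold, probably because cells absorb it slowly, whereas even prompt warm washing leaves them vulnerable. So I'll do the cure and two ten-minute, 3 mL washes at 4 °C, then renew the medium before warming. Some day-one death is still likely, so I need undosed gels as the baseline. Cooling before illumination makes certain formulations stiffer, so I'll time that stage identically for each batch and measure the modulus.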